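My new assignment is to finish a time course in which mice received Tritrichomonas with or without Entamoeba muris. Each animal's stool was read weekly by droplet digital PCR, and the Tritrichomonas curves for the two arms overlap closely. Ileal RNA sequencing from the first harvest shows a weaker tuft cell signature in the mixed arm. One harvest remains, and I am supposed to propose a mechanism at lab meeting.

Droplets count stool DNA precisely, but stool can hold steady while the cecum loses protists, and the tuft signature should follow the cecum. At the last harvest I'll run the same assay on weighed cecal contents, then plot each animal's signature against copies per gram. If both arms share a line, lower burden is my leading explanation, though still a correlation. Separation at equal burden would point toward metabolism or suppression. I won't rely on ileal contents, which amplify inconsistently, or cecal succinate, which can remain high in weak responders.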